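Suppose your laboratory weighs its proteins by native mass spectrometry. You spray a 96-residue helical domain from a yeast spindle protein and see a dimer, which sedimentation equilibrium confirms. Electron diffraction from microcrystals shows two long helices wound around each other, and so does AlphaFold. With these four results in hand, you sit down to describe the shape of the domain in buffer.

Those signals arise from weighing molecules and from selecting one favourable helix packing. Crystal and predictor can select the same wrong packing, and two hairpins weigh as much as two straight helices. So add size-exclusion-coupled small-angle X-ray scattering. Read length from the distance distribution, and obtain the cross-sectional radius as √(−2 × slope) from ln[qI(q)] against q², keeping q times radius below 1.3. An extended pair should measure roughly 145 Å, with radius 8–9 Å. Half that length, with radius 10–14 Å, suggests a folded-back four-helix dimer. These radii are empirical guides.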